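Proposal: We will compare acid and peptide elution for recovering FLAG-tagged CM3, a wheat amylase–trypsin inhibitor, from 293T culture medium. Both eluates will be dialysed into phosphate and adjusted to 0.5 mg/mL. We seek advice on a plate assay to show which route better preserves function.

Review: The protein's name comes from natural preparations, but you will test one subunit made in foreign cells. Activity can vanish in that move, possibly through missing partners, tags, glycosylation or folding. With either namesake enzyme, both eluates could score zero, and you might reject two good procedures.

Human-cell CM3 reportedly inhibits neither α-amylase nor trypsin, and the same holds for 0.19, CM1 and CM3 from Pichia. It does inhibit α-glucosidase, which is your best-supported readout, although the evidence is thin. Preincubate 50 µL of yeast enzyme, at about 0.1 U/mL and pH 6.8, with 50 µL of each CM3 dilution for 15 minutes at 37 °C. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and follow absorbance at 405 nm. Confirm that inhibition rises with dose and is absent from mock eluates, then compare the two routes by IC50.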